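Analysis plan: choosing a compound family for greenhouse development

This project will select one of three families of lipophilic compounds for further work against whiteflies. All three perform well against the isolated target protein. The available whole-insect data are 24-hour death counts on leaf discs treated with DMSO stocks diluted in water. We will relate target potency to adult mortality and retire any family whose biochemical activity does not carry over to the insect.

No family will be retired on the existing counts. Without surfactant, a potent lipophilic compound can leave an apparently harmless residue, so the ranking could reflect delivery more than toxicity.

We will first repeat the assay in water containing 0.01% Tween-80, with DMSO at about 0.1% in every treatment and control. Matched doses without Tween-80 will run alongside with their own controls. Adults will be confined on dried deposits, and intoxication and death will be recorded separately at 24, 48 and 72 hours to capture slow killing.

Runs will qualify if vehicle mortality is under 10%. We will adjust the treated proportion dead, T, for the control proportion, C, as (T − C)/(1 − C). Family rankings will use curves fitted with surfactant, with the vehicle reported.

Activity seen only with Tween-80 will be classed as formulation-limited. Compounds failing both ways will proceed to other adjuvants or higher doses. Because support for this surfactant level is narrow, the paired treatments will also check its benefit and safety in whiteflies.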